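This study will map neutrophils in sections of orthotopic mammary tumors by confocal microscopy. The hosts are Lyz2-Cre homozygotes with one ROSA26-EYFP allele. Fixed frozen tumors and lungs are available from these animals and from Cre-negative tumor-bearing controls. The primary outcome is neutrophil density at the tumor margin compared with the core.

We will count neutrophils by Ly6G staining, whatever their EYFP signal. Although the reporter marks most neutrophils in healthy blood, it may miss roughly four-fifths within tumors, along with half of monocytes, macrophages and CD11b+ dendritic cells, even in Cre homozygotes. Because this shortfall is not seen consistently, we will measure the EYFP-positive share of Ly6G-positive cells in each region, setting thresholds on Cre-negative sections. Lung will serve as the positive control, since its neutrophils should label better and its alveolar macrophages almost completely.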